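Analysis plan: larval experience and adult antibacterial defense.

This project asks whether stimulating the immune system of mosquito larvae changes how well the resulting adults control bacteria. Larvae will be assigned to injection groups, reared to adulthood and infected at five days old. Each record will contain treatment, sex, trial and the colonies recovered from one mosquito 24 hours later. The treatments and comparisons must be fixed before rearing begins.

The primary contrast will be live E. coli against sterile LB. A killed inoculum would avoid carryover, but it may act like injury alone and give a misleading negative answer. We anticipate that live exposure will lower adult loads by more than half.

Early fourth instars will receive 69 nL containing about 34,000 colony-forming units of a tetracycline-sensitive laboratory strain. Every dose will be verified as colonies × dilution factor × injected volume ÷ plated volume, in matching units. Adults will receive a resistant strain, counted on tetracycline.

Secondary contrasts will involve untreated larvae, heat-killed culture and undegradable microspheres. Protection from live cells and beads, without protection from killed cells, would support a need for persistence through metamorphosis, for which evidence remains limited. If neither live cells nor beads protect, we will audit delivery.

We will model load by treatment, sex and their interaction, accounting for trial, with at least three trials of ten adults per treatment and sex. If unchallenged adults retain bacteria or have elevated hemocytes, we will report transstadial immune activation rather than strict priming.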